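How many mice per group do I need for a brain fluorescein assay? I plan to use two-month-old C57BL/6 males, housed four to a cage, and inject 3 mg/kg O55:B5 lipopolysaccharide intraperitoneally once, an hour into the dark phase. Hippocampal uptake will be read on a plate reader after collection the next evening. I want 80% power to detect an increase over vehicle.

Best answer: Your calculation needs an effect size, and you are relying on a single exposure to supply it. If a tolerable exposure does almost nothing, and a stronger one removes subjects from the experiment, replication is a poor rescue. You either chase a tiny difference or measure a selected remnant.

You may be in that position. A lone 3 mg/kg injection can barely move fluorescein uptake, so even a large experiment could suggest that inflammation spares the hippocampal barrier. Going to 5 mg/kg can produce some leak, but also kill mice.

Settle the regimen before the numbers. Try 2 mg/kg on each of two consecutive days, keeping your injection time, and assay 24 hours after the second dose. It is an empirical fix with no established mechanism, but it can make leak consistent while keeping mortality negligible. Reports from other labs are mixed, so run a small pilot with time-matched vehicle controls. If survival is good and the groups separate, use the variability under that two-dose schedule to size the main experiment.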